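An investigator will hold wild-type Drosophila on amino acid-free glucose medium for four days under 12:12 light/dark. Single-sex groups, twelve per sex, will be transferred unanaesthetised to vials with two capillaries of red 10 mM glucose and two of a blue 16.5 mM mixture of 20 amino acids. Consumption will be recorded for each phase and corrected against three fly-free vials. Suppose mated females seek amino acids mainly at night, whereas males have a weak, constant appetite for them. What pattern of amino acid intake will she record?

We begin with flies that have had sugar but no amino acids for four days, so any amino acid appetite should be well developed. Each solution has its own capillaries, so we can read amino acid intake directly for each phase.

Could the glucose alternative create or hide a rhythm? It would have to fill the flies up much more in one phase than the other. At 10 mM, about 0.18%, it is weakly sweet and supplies little energy, so it should compete poorly with a specific amino acid appetite. The amino acid solution also contains no sugar to attract sugar-seeking flies. Dye preference could shift the overall choice, but the dyes taste the same day and night, making a female-specific nocturnal peak an unlikely artefact.

What about evaporation? It may differ between light and dark, but we subtract fly-free losses for each phase, and both sexes share any remaining error. That matters mainly for the small male values.

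Provided the females mated before separation, we expect her to record clearly higher female amino acid intake in the dark than in the light. Males will drink little, with similar amounts in both phases, so the sex difference will be greatest at night.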